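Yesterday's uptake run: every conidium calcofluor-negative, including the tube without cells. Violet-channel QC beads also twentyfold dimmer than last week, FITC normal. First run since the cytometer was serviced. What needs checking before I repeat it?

Check the violet laser and its detection path first. The beads don't depend on your staining, so a twentyfold drop with normal FITC points to something disturbed during the service.

Rerun the same bead lot with last week's settings and compare every violet detector. If only the calcofluor channel is dim, suspect its filter or gain. If all are dim, suspect laser delay, alignment or power. I'd check in this order:

- Compare the configuration, voltages and parameter names with your last good run, since servicing can restore defaults. Confirm that the violet laser is enabled, warmed up and at its usual power.
- Check that the bandpass filter, usually around 450/50, and its mirrors are in the right slots and fully seated.
- Prime out any bubbles, check sheath pressure and run the full QC, which resets laser delay on many instruments. A wrong delay can lose violet signal while FITC stays normal. Recovery when you widen the window extension also points to timing.
- If the beads remain dim or their CVs are broad, send the engineer both bead reports and ask for an alignment and power check.

Once the beads are back in range, run unstained and freshly stained conidia alone before committing any cells. If those still don't separate, look at them under a microscope's DAPI filter. Dark walls call for fresh calcofluor, while bright walls send you back to the cytometer. If the repair will take a while, use another instrument with a UV or violet laser, or score uptake by confocal microscopy.

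Don't use yesterday's internalization figures, because outside conidia would also have scored as calcofluor-negative and therefore inside. If FITC labels your conidia, you can still recover total cell association. For the repeat, acquire the cell-free tube first and include an ice control to check that bound conidia stain. If you use cytochalasin D instead, test it on conidia alone, since it can suppress their metabolism.

If this is Aspergillus on epithelial cells, outside conidia can stain weakly in warm coculture, possibly because germination stalls, inflating uptake even when those controls look fine. Check your flow figures once against confocal z-stacks, using prelabelled conidia and wheat germ agglutinin to outline the cells. Count only fully enclosed conidia as inside, and use the stacks if the methods disagree.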